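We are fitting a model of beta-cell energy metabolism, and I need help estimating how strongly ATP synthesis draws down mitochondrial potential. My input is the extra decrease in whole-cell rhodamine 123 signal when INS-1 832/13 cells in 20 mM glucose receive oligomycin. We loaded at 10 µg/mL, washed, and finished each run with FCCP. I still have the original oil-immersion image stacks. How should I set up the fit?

First establish that there is a potential change to fit. At this quenching load, oligomycin can reduce the mitochondria's own emission, producing a consistent whole-cell decrease that your model would mistake for voltage.

Apply a spatial high-pass filter and project the maximum across time to locate permanently mitochondria-free nuclear patches. Plot their unfiltered, background-corrected intensity relative to baseline beside the filtered mitochondrial signal. FCCP should brighten the patches. If oligomycin lowers only the mitochondrial curve, discard that input, without concluding that ATP synthesis is absent. Either way, obtain the model's millivolts from calibrated, nonquenching TMRM.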